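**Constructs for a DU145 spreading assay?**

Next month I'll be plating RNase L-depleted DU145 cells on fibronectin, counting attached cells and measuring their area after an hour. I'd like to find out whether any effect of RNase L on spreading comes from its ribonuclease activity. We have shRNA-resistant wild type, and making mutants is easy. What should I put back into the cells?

**Best answer**

Most people would make R667A and take its failure as proof that cleavage matters. That can miss something. For DU145 migration, R667A fails while Y312A, a 2–5A contact mutant, rescues, despite both looking dead in HeLa rRNA assays. Y312A is the whole of the evidence, and you'll have to see whether spreading follows suit.

Your priority is to make both and plate them beside vector and wild type. Skip the double activator-binding mutant K240/274N, which doesn't rescue.

Next, check for matched expression and residual cleavage in DU145. Y312A may keep some activity there, in which case you need a different variant.

Finally, try residues 1–335, which have intact ankyrin repeats and no nuclease domain, and confirm any rescue in knockout cells to exclude endogenous help. There's no assurance that this fragment affects spreading, and its failure would prove little.

If the mutants fail across the board, work on the tentative assumption that cleavage matters. Call it dispensable only when a mutant rescues with no detectable activity and the fragment also rescues the knockout.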